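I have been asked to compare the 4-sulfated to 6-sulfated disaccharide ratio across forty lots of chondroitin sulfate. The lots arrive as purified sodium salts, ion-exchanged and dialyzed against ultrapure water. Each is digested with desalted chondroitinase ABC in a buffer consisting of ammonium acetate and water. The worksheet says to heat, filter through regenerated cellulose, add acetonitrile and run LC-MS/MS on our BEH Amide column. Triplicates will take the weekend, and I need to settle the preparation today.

Does anything need adding before I heat these? With a calcium-containing digest, I would add EDTA to 2.5 mM afterward, because BEH Amide separation reportedly fades quickly without it. Calcium is the presumed cause, and neither heating nor ultrafiltration removes the free ion.

Here, though, the buffer is just ammonium acetate, and neither the purified sodium salts nor the desalted enzyme supplies appreciable calcium. EDTA would have no job to do. I will follow the worksheet as written, with my usual pooled control to confirm that the two isomers stay resolved.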